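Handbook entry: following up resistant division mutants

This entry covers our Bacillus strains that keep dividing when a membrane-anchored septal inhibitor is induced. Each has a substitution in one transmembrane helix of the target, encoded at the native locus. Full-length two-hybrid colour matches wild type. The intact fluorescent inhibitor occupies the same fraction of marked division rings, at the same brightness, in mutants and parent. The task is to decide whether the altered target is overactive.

1. Measure cell length without inhibitor, because hyperactive division mutants are typically short. Grow mutants and parent in the same medium to the same exponential density, since growth conditions also change length. Stain membranes so that chained cells are measured individually, and compare independent cultures.

2. Accept the two-hybrid result as retained binding. Such colour can mislead when a helix substitution stops the inhibitor reaching the septum while the overproduced pair still gives a signal. In these strains the inhibitor occupies rings normally, so recruitment is intact and there is no reason to build truncated binding probes.

3. Compare growth rates and target abundance, because slow growth can shorten cells and extra target can give resistance without any change in activity.

4. If cells are short with normal growth and target levels, pursue activation, for example by testing whether the allele rescues a partly defective division mutant. If length is normal, investigate tolerance of bound inhibitor. Resistance alone cannot distinguish these explanations.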